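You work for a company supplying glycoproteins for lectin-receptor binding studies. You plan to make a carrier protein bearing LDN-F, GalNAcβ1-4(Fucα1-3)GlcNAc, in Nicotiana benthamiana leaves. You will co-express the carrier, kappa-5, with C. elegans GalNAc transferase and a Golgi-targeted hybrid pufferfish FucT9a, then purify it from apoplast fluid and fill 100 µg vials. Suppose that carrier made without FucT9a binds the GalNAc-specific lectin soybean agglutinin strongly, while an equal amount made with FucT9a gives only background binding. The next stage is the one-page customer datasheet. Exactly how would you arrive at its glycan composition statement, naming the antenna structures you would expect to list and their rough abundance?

Reading lost lectin binding as successful capping works with a purified acceptor and one transferase, where nothing else can remove the epitope. Fucosylating LDN should indeed suppress soybean agglutinin binding, and equal loading rules out a shortage of carrier. But a leaf also contains glycosidases, and this lectin cannot distinguish masked GalNAc from missing GalNAc.

That matters because the product sits in apoplast fluid alongside β-hexosaminidases. Strong binding without FucT9a shows that some LDN survives, but a minority of antennae could produce that signal. Fucose might protect the GalNAc, yet if trimming continues it leaves Fucα1-3GlcNAc, which is equally invisible to the lectin and could behave differently towards a customer's receptor. Unfucosylated antennae can be trimmed down to mannose. A claim of near-complete LDN-F is therefore unsupported.

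Routine glycan profiling also needs adjusting. PNGase F suits mammalian cores but is blocked by plant core α1,3-fucose, so release requires PNGase A after proteolysis. Mass alone is insufficient, since one LDN antenna weighs the same as two GlcNAc antennae, and fucose could sit on core or arm. Fragmenting permethylated glycans locates the fucose without troublesome migration. Plant Lewis a is a lesser concern, being scarce in leaves and distinguishable by its galactose.

I would write the statement from each lot's PNGase A-released, permethylated glycans, quantified by LC-MS with MS/MS antenna assignment. I expect, with moderate confidence, mostly single-antenna LDN-F on a minority of glycans, perhaps 10–35%, little unfucosylated LDN, and mannose- or GlcNAc-terminated structures making up around half or more. Truncated Fucα1-3GlcNAc is a real risk and could rival LDN-F, so list it separately. Print only measured percentages, including core xylose and fucose.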